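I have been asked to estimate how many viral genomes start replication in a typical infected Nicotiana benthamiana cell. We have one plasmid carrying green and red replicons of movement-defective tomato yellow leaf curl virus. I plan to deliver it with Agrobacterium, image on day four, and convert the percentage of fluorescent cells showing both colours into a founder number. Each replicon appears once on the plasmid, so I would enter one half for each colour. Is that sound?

One copy each doesn't guarantee equal contributions. Linked replicons can supply very unequal shares of founders, for unknown reasons. That makes double-positive cells rarer, so my percentage gives only a lower bound, which can be up to about half too low. I need separate green-only (G), red-only (R) and double-positive (B) counts. Assuming independent Poisson founders, the mean is λ = ln(1 + B/R) + ln(1 + B/G), and green's share is the first term divided by λ. Accuracy against known founder numbers isn't established, but I'll drop the fixed half and report both estimates.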